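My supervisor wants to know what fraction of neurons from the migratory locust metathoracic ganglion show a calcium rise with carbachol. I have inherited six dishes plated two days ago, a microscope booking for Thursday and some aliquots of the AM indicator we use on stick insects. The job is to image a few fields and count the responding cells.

I can only call a cell unresponsive if it could have shown me a response. Locust neurons in culture quickly lock away and discharge several common AM indicators, so our usual aliquots might make healthy cells look silent.

I will get Cal-520 AM. After washing for 10 minutes in L15 with 10 mM HEPES, pH 7.3, I will load at 8 µM in that medium for 90 minutes at 30 °C. It works in older antennal lobe cultures, but I must verify it in these young thoracic ones.

Two dishes go to that check. One receives 5 µM calcimycin straight away, and the other after a session spent watching for puncta and for fading in unexposed fields. The ionophore admits calcium without receptors, so both should brighten strongly. If they do not, I will rework the loading or timing before counting anything.

The remaining dishes get 10 minutes of baseline, 1 minute of 10 µM carbachol, 9 minutes of washing and finally calcimycin. I will list cells that fail that last challenge separately as unscorable.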